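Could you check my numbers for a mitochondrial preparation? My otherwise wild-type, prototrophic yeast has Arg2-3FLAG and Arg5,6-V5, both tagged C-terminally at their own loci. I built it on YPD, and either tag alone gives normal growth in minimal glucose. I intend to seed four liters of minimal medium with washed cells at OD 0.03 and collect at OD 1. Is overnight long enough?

The natural move is to multiply the parental doubling time by five. Instead, budget for a stall within about two doublings, because this combination can create an arginine requirement. Cleavage should put V5 on the reductase, away from Arg2's kinase partner, but that guarantees nothing.

Not every epitope has been checked, so first spot washed serial dilutions of your strain, both singles and untagged cells onto minimal plates with and without 1 mM arginine. If yours alone depends on arginine, prepare mitochondria from the singles separately. Recheck after any gene deletion, which can alter the vulnerable pair.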